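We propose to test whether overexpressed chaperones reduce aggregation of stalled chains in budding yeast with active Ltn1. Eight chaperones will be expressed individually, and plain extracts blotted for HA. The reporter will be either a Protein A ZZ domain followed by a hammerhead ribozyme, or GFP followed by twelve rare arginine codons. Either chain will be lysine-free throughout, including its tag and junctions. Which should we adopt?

Review. Most readers will fear that Ltn1 will destroy the reporter, but neither chain offers it a lysine to ubiquitylate.

My concern is what else so broad an alteration removes, since parts discarded for one reason may be needed for another. A loop deletion in a DNA-copying enzyme can ruin activity simply by including one hinge residue that grips DNA.

For GFP, the extra cost is poor accumulation, possibly caused by misfolding. The arginine-stalled version receives alanine-threonine tails but shows no aggregates in plain extracts. With no starting signal to reduce, effective chaperones would be missed.

Adopt the ZZ design. This carrier stays abundant without lysines and gives conspicuous aggregates on ribozyme-cleaved mRNA. Retain both elements, as their individual contributions are unresolved. Verify similar bands from stop-codon controls with and without lysines, and clear lysates at only about 1,000 g for five minutes. Before introducing any chaperone, demonstrate the slow aggregate smear in untreated cells, scoring it separately from the tailed chains just above the monomer.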